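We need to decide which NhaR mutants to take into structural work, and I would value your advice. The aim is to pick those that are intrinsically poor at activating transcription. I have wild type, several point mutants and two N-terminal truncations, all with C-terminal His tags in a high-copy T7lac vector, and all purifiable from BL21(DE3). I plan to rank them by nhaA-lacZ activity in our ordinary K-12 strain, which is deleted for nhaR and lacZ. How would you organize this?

The usual first step would be to transfer the whole panel to a host-recognized promoter. Hold off, because your plasmids may already provide enough protein, under IPTG control, without T7 polymerase. Recloning also would not remove the main threat to your ranking, which is that a scarce mutant looks like a defective one.

Begin with wild type in the reporter strain at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Harvest at OD600 0.6 and probe for the tag, correcting for total protein. There is little evidence on how broadly this works, so proceed only if a band appears and strengthens with dose. Otherwise, subclone.

Next, titrate and blot every mutant, and assign each the concentration that matches a common wild-type level. Measure activity at those concentrations, each with its own empty-vector control. Bear in mind that this level may be above native.

Watch the truncations especially, since they can be undetectable here despite purifying well from BL21(DE3). Where matching fails, rank only proteins of comparable abundance. Take forward the mutants that remain weak at matched levels.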